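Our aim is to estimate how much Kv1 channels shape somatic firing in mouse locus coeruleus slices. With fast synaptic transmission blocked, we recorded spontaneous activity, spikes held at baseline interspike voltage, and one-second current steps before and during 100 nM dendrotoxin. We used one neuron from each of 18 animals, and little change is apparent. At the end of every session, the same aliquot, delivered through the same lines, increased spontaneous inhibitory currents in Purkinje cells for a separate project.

We will use a standard paired analysis. An apparent lack of effect can mislead when dendrotoxin has been stored in solution for weeks and its activity is unknown. Here, the Purkinje recordings show that active toxin reached the chamber in every session. We therefore need no exclusions for stock age and no replacement experiments.

1. We will calculate spontaneous rate from stretches without injected current, using windows of equal length before and during treatment. Each neuron will serve as its own reference.

2. From the stretches held at baseline interspike voltage, we will align at least 50 spikes per condition on their peaks and average them. Threshold will be the voltage at which the upstroke reaches 10 V/s. Using these stretches keeps depolarization from disguising a lower threshold.

3. We will count spikes in the final 200 ms of each current step to find the maximum sustained rate. This outcome will be reported separately because it can decline while spontaneous rate increases.

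4. We will display every neuron's paired values, including spike width and the interspike voltage without injected current, since opposing changes can vanish in an average.

5. For each outcome, we will subtract baseline from treatment. The 95 percent confidence interval will be the mean difference plus or minus t × s/√n, where s is the standard deviation of the differences, n is 18, and t is 2.11.

6. We will treat 1.5 mV in threshold and 15 percent in spontaneous rate as meaningful, following the lower end of typical cerebellar nuclear responses. Margins for the other outcomes will be fixed before calculation.

If the intervals exclude meaningful changes, we will conclude that dendrotoxin-sensitive Kv1 channels contribute little to somatic firing under these conditions. If they include both zero and a meaningful change, we will report that the estimate is too imprecise to decide.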